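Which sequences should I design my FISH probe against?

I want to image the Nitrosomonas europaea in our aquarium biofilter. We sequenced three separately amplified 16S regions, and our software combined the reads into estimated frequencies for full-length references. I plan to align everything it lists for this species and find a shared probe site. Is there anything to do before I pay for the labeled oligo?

**Best answer:** First rerun the whole community on each region alone, with identical settings. Joint reconstruction fits read counts, so PCR bias and sequencing errors can pad your alignment with references that aren't in your filter.

For all four runs, take every N. europaea group, split its frequency equally among its members, and normalize within the species to get p. Compare exp(−Σ p ln p), the effective candidate count. Design provisionally from the lowest-scoring run, but check its candidates against the other regions' reads before ordering, since narrower doesn't guarantee correct.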